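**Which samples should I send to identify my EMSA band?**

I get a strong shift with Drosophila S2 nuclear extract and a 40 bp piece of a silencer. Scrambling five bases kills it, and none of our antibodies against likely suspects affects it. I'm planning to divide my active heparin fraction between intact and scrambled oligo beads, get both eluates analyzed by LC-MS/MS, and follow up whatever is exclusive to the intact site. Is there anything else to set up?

**Accepted answer**

Yes, make a second batch of each resin, with the same DNA loading. Your filter could delete the right protein, since specific factors also stick somewhat to scrambled DNA. It can also leave lots of junk.

Start as planned, in EMSA salt with titrated poly(dI-dC), for about an hour at 4 °C. Then collect the flow-throughs. Incubate the one from scrambled beads with fresh intact beads, and the one from intact beads with fresh scrambled beads. Both now carry less junk, and the latter has little factor left to contaminate your control.

Wash the second resins alike, step up the KCl (you may need 1 M), and send the active intact-site fraction plus the corresponding control. Prioritize enriched hits by spectral counts and distinct peptides, as plenty of background will remain. Test the top ones in combination too, in case yours is a complex.

The evidence for this is narrow, so monitor it by EMSA. If scrambled beads soak up much of your activity, or it can't last through both incubations, use another approach.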